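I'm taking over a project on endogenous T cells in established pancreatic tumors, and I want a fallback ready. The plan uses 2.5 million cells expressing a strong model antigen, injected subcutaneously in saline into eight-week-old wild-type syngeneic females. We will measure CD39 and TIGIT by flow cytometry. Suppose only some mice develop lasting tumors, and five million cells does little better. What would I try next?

Raising the input assumes that too little is going in. If the recipient is actively clearing what arrives, more may simply meet the same fate. It makes more sense to interrupt clearance during the short period when the graft is vulnerable.

The likely obstacle here is the first wave of CD8 cells. My instinct is to protect them because they're my readout, but that could keep costing me tumors. Nor does early removal close off their only chance to respond. In this model they recover, accumulate heavily in the tumor and display exhaustion markers, probably because they encounter antigen once the antibody has waned.

Next, then, I'd return to 2.5 million cells and add a single 200 µg intraperitoneal injection of anti-CD8 on day 0, which can bring take to every mouse. I'd bleed within a few days to confirm depletion, repeat weekly, and harvest near three weeks if counts have recovered. I'd include a multimer and peptide-stimulated interferon gamma, since markers alone don't prove dysfunction.

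If we progress to therapy, an early interruption could cost us cures by radiation plus anti-CTLA4, though that is unknown for a start three weeks after depletion. I'd therefore treat undepleted mice in parallel and compare CD103 on tumor-specific cells.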